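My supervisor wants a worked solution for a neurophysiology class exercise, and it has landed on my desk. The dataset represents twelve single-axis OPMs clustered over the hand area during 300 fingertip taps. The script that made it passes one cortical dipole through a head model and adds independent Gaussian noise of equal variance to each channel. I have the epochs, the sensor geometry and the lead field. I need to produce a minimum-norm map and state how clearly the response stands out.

I should average the epochs and invert them with the lead field as supplied, keeping all twelve dimensions.

With a real cluster like this in a passive shield, I would provisionally add first-order homogeneous field correction after reference regression. Distant sources leave interference that is almost uniform across the patch, and removing it can improve signal-to-noise ratio even when the response shrinks by about half.

This script, though, draws its noise separately for every channel. It contains no environmental field, so the three uniform-field patterns hold no more noise than any other three patterns. Removing them would discard part of the dipole's signal with no concentrated interference to pay for the loss.

The worked solution will therefore go as follows.

1. I will check that the channel order and units agree between the epochs and the lead field L.
2. I will subtract each epoch's prestimulus mean and average the trials to obtain the response y.
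3. I will estimate the noise covariance from the prestimulus samples and divide it by 300 to get C, the noise covariance of the average. It should be nearly diagonal and have rank twelve.
4. I will calculate the sources as Lᵀ(LLᵀ + λC)⁻¹y, setting the regularisation λ by the class's usual rule and recording its value.
5. I will compute |peak mean − baseline mean| / baseline standard deviation at sensor and source levels. The peak window will be centred on the latency specified in the script.
6. I will draw a sensitivity map from the norm of each location's lead field, so students can see which cortex the cluster covers.
7. I will compare the estimated maximum with the planted dipole, explaining that minimum-norm maps are blurred and tend to favour superficial locations.

That ordinary analysis matches the way these data were generated, and it is all the exercise needs.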